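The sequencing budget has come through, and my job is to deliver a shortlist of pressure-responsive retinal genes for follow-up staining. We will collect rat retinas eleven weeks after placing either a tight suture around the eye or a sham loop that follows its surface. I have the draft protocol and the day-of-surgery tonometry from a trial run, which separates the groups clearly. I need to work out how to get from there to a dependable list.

First I must change the sham to a very loose loop, with gaps over the conjunctiva still visible once the knot is finished. Surface-hugging loops can admit forceps and read normal, then cause chronic hypertension within three to five weeks, even without eye growth. Pressure-responsive genes would then shift in both groups and drop off my shortlist.

Looseness is no guarantee, and the right amount is unsettled. I will therefore collect weekly pressures until harvest and commit now to sequencing only shams with at least 80% of values under 20 mmHg.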